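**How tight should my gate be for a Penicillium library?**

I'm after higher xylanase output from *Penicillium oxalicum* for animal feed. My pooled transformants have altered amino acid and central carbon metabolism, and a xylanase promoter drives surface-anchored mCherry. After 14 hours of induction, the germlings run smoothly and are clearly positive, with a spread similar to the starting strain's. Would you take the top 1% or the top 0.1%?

Change the harvest time before worrying about the gate. When the distributions match, either cutoff may just collect ordinary cells that happen to be bright. Precursor and energy supply probably become limiting only once enzyme production is in full swing, which is well after germination.

I would borrow this approach from *T. reesei*:

1. Pregrow the pool and starting strain on glucose, then induce both until xylanase is accumulating rapidly. Try 72 hours initially.
2. Release protoplasts at 30 °C using 10 mg/mL lysing enzymes and 1 mg/mL cellulase with osmotic support. Filter them and hold them in 1 M sorbitol.
3. Gate on the tail extending past the starting strain. If there is none, try an older culture.
4. Deposit single cells in sorbitol-stabilized glucose medium, filling three wells for every clone you want.

Don't let the surface anchor put you off. *Trichoderma* protoplasts keep a workable signal, although where it resides is unknown. I can't promise that for your species, so digest a small batch first alongside a nonfluorescent control. Judge the recovered clones by xylanase in the supernatant.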